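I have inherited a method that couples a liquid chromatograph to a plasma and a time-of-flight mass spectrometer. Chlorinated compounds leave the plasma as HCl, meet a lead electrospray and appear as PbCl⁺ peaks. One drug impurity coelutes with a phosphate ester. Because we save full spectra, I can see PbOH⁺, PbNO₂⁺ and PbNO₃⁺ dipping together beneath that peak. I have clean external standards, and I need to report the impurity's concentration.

Dividing by that dip would inflate my answer. Lead favors chloride, as its aqueous formation constants suggest, and with phosphorus it loses only about a third as much chlorine response as reagent signal. The likely reason, still an inference, is that the reagent ions become PbH₂PO₄⁺, which also ionizes HCl. Changing the mass analyzer does not change that source chemistry. I will run a fixed amount of impurity with and without the ester, correct by the measured PbCl⁺ area ratio, and confirm the result by spiking the sample.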